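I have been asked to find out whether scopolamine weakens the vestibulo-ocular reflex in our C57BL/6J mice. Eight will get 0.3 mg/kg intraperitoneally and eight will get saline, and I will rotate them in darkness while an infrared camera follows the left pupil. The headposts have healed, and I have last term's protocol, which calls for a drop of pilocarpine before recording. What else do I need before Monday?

Pilocarpine needs the very muscarinic receptors I am about to block, so the pupil will probably stay too wide to track. Extra pilocarpine or carbachol would meet the same blockade. I should weaken the adrenergic dilator too, so I will order brimonidine 0.2%/timolol 0.5%, since brimonidine reduces noradrenaline release. Every mouse gets that plus pilocarpine in every session, including baseline and saline runs, or I will confound the drops with scopolamine. The benefit rests on reported experience, so I will first pilot dose and timing in scopolamine-treated mice in darkness.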